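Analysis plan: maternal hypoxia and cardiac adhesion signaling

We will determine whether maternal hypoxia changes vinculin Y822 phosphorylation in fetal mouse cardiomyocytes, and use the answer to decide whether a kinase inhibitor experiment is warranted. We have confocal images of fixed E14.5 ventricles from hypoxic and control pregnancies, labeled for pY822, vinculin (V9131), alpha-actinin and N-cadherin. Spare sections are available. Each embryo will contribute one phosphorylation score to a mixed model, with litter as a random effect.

The score will be mean background-subtracted pY822 intensity over entire cardiomyocytes, outlined using alpha-actinin. We will neither mask on V9131 nor divide by it. In developing heart, pY822 lies mostly in cytoplasmic puncta that this monoclonal misses, possibly through a conformational change, so a vinculin mask could conceal a treatment effect.

Before fitting the model, we will confirm signal loss in non-phosphorylatable Y822F tissue or, less conclusively, after phosphatase treatment. These controls will set thresholds. Redistribution will be assessed as mean intensity at N-cadherin junctions divided by mean cytoplasmic intensity.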